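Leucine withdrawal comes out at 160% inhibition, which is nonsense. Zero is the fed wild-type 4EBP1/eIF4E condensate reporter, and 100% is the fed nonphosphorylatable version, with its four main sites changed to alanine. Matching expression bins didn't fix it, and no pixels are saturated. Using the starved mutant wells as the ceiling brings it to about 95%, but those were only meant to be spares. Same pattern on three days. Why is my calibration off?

Your fed mutant isn't a true ceiling. On your scale, the starved mutant reads about 168%. The four-alanine reporter can still respond to mTORC1 inhibition, probably through other phosphosites. This may not hold in every system, so check yours.

1. Keep fed wild type as zero, and set 100% with wild type given 250 nM Torin1 for the same duration, confirming that it plateaus. Report percentage of the Torin1 response.
2. Run the mutant fed, starved and Torin1-treated. A rise with both treatments suggests an mTOR effect beyond those sites. A rise only with starvation suggests another stress response, so check G3BP1 staining and a binding-defective reporter.
3. For an always-on control, change all 4EBP1 serines and threonines to alanine, or try the less established RAIP to AAAA docking mutant. Accept either only if it scores equally high with and without Torin1.

For existing data, show all four raw values. The 95% is usable as a comparison with the starved mutant, provided you state that you chose this reference afterwards.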